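A cereal breeder would assume that once wheat has cold-hardened, its leaves are ready for a freezing test. Apparently their fluorescence after thawing predicts survival much better following weeks of frost, possibly because the membranes need that exposure. What I take from this is that a uniform assay can still depend on a sample's past.

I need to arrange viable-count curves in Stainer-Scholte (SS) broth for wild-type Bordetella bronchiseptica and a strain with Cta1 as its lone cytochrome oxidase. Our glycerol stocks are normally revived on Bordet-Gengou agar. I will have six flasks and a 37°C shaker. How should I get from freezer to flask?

Somewhere I must move cells between environments, and their condition on arrival will reflect the one they left. Choosing the last plate is my version of choosing the sampling month, with broth as the freezing test. A poor choice could make a capable strain look unable to grow.

Wheat can't tell me which plate to use. It is simply known, without an explanation, that this mutant won't start in SS broth from Bordet-Gengou, but grows about as fast as wild type from SS agar. I'll revive it for 72 hours, streak wild type a day later, and pass both once over SS agar supplemented like the broth. I'll pencil in two to three days for that, then pick three colonies each for separate starters.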